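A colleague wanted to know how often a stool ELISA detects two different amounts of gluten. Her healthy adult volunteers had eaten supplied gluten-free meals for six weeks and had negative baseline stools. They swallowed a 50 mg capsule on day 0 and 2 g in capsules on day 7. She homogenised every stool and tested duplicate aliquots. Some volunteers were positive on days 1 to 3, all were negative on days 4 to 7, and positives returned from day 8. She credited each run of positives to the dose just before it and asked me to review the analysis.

The small dose came first, after six weeks without gluten, and that makes her reading sound.

Crediting the most recent dose goes wrong when a gram-scale dose or an ordinary diet precedes it too closely. Peptides from that much gluten can reappear a week or more later, after several negative days, at concentrations resembling a fresh small dose. Intervening negatives then cannot establish washout.

Here, ordinary eating ended well beyond even a cautious two-week wait. The provisional excretion window for 50 mg is 0.5 to 3 days, so about four days of separation is enough, and she allowed seven. The early positives preceded the 2 g dose, while the later ones began five days after the small dose's window closed. Each positive therefore has only one plausible source among the doses.

She should go ahead as planned. For each dose, she can divide the number of volunteers with a positive stool by the number sampled, and report that rate with its confidence interval and collection period. No carryover adjustment is needed.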